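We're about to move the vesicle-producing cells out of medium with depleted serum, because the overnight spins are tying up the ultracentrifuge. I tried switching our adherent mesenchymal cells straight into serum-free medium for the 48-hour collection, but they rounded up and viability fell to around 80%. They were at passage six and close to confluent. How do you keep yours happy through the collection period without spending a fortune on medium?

My best bet is that the abrupt switch at near confluence is the trouble. Start at 60 to 70% confluence, step down to 2% serum for a day, then rinse gently twice with warm basal medium.

Collect in low-glucose DMEM or alpha-MEM with insulin-transferrin-selenium and about 5 ng/mL FGF-2, which is fairly cheap. If cells still round up, coat with fibronectin. Two 24-hour harvests are often gentler than one long one.

Compare these conditions in a six-well plate, including passage three or four cells, and aim for 95% viability, since dying cells contaminate the prep. Run unconditioned medium as a particle blank.

Failing that, use commercial MSC medium for collection only, or deplete serum with 100 kDa centrifugal filters, which frees the ultracentrifuge.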